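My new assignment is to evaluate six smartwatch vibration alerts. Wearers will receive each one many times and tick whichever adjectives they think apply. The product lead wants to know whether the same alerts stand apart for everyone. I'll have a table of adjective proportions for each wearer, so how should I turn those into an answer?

Simply correlating adjectives could make wearers who separate the same alerts with different words appear to disagree, and subtracting baselines wouldn't align them. That happens in electrically evoked touch, so it's worth checking on a watch.

I'll calculate each wearer's 15 distances between alerts, each the square root of the summed squared differences in proportions, then correlate those across wearers. I'll test both distance and adjective correlations against shuffled alert labels. If distances beat adjectives and chance, I'll use them to report broad agreement on which alerts stand apart.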